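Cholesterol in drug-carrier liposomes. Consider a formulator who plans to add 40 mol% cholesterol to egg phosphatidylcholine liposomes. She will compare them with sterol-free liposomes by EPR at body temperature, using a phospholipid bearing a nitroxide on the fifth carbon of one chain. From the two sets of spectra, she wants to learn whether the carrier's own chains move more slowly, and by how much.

Simulate the labelled formulation with and without cholesterol, at the working temperature, before crediting any probe slowdown to the carrier. In simulated fluid DPPC, 30 mol% cholesterol makes such a probe about twice as slow, whereas the host's carbon 5 gains considerable order with hardly any change in effective correlation time. Laboratories differ in their results, and the pattern is not established for unsaturated lipids or other sterol fractions, so this formulation needs its own check.

Define comparable unit axes u from the cross product of the nitroxide's two N–C bonds and that of the host carbon's two C–H bonds. Calculate C(t) = ⟨P2(u(0)·u(t))⟩, extending the run until it levels off, and fit

C(t) = (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S².

Here S measures order, and wτ1 + (1 − w)τ2 is the effective time. Keep them apart, since both affect spectral width. Check predicted spectra against measured ones, and estimate errors from independent runs. Use the probe's relative change for the carrier only when cholesterol scales both times alike, within small errors.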